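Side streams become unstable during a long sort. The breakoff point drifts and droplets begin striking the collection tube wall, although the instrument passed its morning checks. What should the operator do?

The likeliest cause is a partial nozzle clog. Stop the sort, cap and remove the collection tubes, and switch off the deflection plates. Flush the sample line and restart the stream. If it remains unstable, sonicate the removable nozzle in water for about a minute, or clean or replace the chip. Filter the sample through 35 to 40 µm mesh, and dilute it if it is clumpy.

Air is the next suspect, especially if the sheath is low or the breakoff jumps with no sample running. Refill the tank, purge the filter and check the seals. Slow drift in one direction points to changing temperature or pressure, so check the gauge and let fresh sheath reach room temperature.

If the breakoff steadies but the side streams still miss, clean and dry the plates with the voltage off, since salt and moisture distort deflection. Fanning only while sample runs suggests sticky or oversized cells. Lower the event rate, add DNase in EDTA-free buffer containing magnesium, or use a larger nozzle.

Before resuming, confirm ten minutes of stability, repeat the drop delay calibration and aim the streams into fresh tubes. Reanalyze an aliquot of the earlier collection before pooling, because purity may have suffered. Persistent drift with clean sheath and a spare nozzle warrants a service call.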